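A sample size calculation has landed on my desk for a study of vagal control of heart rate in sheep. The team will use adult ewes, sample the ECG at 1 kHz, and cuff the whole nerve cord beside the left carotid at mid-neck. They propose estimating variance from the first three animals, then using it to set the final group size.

Before counting replicates, I need to know that they receive the intended treatment. A cuff selects by position, so every pathway bundled at that position may be stimulated. Repetition averages away noise, but leaves that contamination in place.

In sheep, the cord is a vagosympathetic trunk. Sympathetic recruitment might blunt the slowing or add scatter, and I'd then request extra ewes to measure a mixed effect precisely. I can't say how much it matters to the sheep heart. Comparing responses before and after separation should tell us.

Rhesus macaques give me reason to ask. Their sympathetic trunk can touch or fuse with the vagus, and cuffing both within an intact epineurium can apparently reverse the cardiac response. The remedy there is to separate the trunk first, then look for slowed breathing and little heart rate change during 30-second trains.

I'll request that dissection here, sparing the fascicles and keeping the trunk outside the cuff. We'll establish the sheep's own thresholds with 30-second trains and reinspect any placement that causes tachycardia. Only verified implants will go into my variance estimate.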